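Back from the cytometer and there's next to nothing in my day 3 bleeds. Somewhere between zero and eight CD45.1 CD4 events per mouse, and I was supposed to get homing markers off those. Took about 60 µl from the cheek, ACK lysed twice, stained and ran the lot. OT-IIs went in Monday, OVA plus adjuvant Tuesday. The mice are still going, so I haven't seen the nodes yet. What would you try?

I would keep the mice going and bleed again on day 5 or 6 after immunization. Most likely you sampled too early: activated OT-II cells are held in lymphoid tissue for the first few days and are only beginning to leave on day 3. Also, 60 µl contains only tens of thousands of CD4 cells before processing losses, so your counts are compatible with a good response. Don't calculate homing percentages from them.

In the meantime, I would work through these:

1. Check host CD4 counts in today's files. Many thousands would mean the prep worked and donors were simply rare. A few hundred would point to losses from clotting, lysis or washing.

2. Check the donor gate. Widen the scatter and singlet gates to include blasts, and plot CD45.1 against CD4 on all live cells. A drop of blood from the donor strain will confirm that the antibody works.

3. Handle the next bleed more gently. Collect about 100 µl into heparin, if your cumulative bleeding limit allows, then stain the whole blood and lyse once. Leftover red cells cost you less than another lysis and wash. Stain α4β7 before fixation and avoid EDTA, since DATK32 binding depends on divalent cations.

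4. If you can spare a mouse, take its draining nodes and spleen now. Plenty of divided, CD44-high donors means it was timing. Undivided donors point to the OVA or immunization. None anywhere suggests a failed transfer or rejection, so review viability, injections and whether male cells went into females.

If blood is still sparse on day 5 or 6, harvest then, take a terminal cardiac bleed of 0.5 to 0.8 ml, and read homing markers in nodes and spleen too. Aim for at least 100 to 200 donor events per sample, pooling blood within groups if necessary. Next time, include a transferred but unimmunized mouse to separate poor engraftment from retention in the nodes.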